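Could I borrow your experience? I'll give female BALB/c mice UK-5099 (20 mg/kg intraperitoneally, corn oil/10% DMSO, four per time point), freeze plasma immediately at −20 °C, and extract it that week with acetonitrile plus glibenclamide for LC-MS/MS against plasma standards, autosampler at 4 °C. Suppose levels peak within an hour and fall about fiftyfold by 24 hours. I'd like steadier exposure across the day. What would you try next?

Before changing the dosing, let's ask whether the fall could have happened in the tube. UK-5099 has an activated double bond, so loss during storage, thawing or the autosampler wait is conceivable. But losing the same fraction from every sample would lower the curve without changing its shape. To make even a tenfold fall look fiftyfold, we would need the late samples to lose 80% relative to the early ones. With immediate freezing, extraction that week and extracts held at 4 °C, that is implausible, so we can treat the decline as real.

Now we can size it. Fiftyfold is about 5.6 halvings in roughly 23 hours, giving an apparent half-life near four hours. This may blend absorption from the oil, distribution and elimination. If much of the drop occurs in the first few hours, a single half-life will understate the swings on repeated dosing, so we should use our measured 8- or 12-hour levels where we have them. That would refine the interval without changing the strategy. A larger daily dose would simply raise peak and trough together.

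I would next split the same daily amount into about 6.7 mg/kg every eight hours. As a rough estimate, we would get a three- to fourfold peak-to-trough swing, with little accumulation and steady state within about a day. If that schedule is impractical, 10 mg/kg every twelve hours should give roughly six- to eightfold. We should divide the injection volume too, so that the daily load of oil and DMSO stays the same, and check peak and predose levels on the second or third day. If we need a nearly flat profile or prolonged treatment, we can move to a subcutaneous osmotic pump, using a pump-compatible vehicle in which the drug stays dissolved and stable at 37 °C.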